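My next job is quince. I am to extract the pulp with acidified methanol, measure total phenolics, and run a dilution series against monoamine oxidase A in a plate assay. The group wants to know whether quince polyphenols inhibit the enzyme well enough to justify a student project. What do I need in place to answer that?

I need a Coomassie gel first, with a known amount of protein alongside. Annurca apple flesh extracted in acidified methanol retains thaumatin-like protein, whose fraction inhibits this enzyme at low micromolar concentrations. The protein is probably responsible, though accompanying polyphenols could be. Quince may differ, but that is reason to look.

No band would make comparable carry-over unlikely. Given a band, I'll remove the protein by gel filtration and assay one batch before and after, allowing for phenolic losses. I'll credit the polyphenol fractions only with the activity that remains.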